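Dear student,

The pipette of an ion-conductance microscope hovers above a surface to trace its height. It hovers closer where the surface is strongly charged, so a weakly charged film on a strongly charged support looks too thick.

Now consider zebra finches. To find where they hear, biologists play song and stain the brain for an activity-induced gene. But song makes many birds hop, and hopping induces that gene too, so movement areas can pass for hearing areas. In both cases, a second property contributes to the reading, and the first gets the credit.

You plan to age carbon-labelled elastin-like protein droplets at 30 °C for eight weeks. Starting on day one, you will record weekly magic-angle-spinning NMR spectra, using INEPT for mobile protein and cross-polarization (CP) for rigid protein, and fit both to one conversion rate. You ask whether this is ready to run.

I hesitate because you are counting material by its signal while its physical state changes. If each molecule comes to give more signal, there will seem to be more molecules. Motion is your equivalent of charge or hopping: faster tumbling lets more signal survive the INEPT transfer. You could underestimate solidification, or even think it had reversed.

In ageing droplets of one disordered protein, INEPT can rise and sharpen despite accumulated solid, probably because the remaining liquid tumbles faster. Labs' results are mixed, so for your material this is a suspicion to test.

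You can exclude restless birds but not restless molecules, so measure the motion. At each session, record linewidths and the proton and carbon transverse relaxation times, and correct the INEPT area for losses during transfer. Begin straight after packing and repeat through the first two days, since solid can form within hours. Then fit the signals separately, let INEPT rise, and keep following it after CP levels off.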